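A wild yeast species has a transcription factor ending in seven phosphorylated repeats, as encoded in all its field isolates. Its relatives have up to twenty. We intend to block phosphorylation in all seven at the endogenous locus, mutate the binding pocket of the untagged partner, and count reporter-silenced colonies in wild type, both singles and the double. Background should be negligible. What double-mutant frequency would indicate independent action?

A double-mutant frequency reflects all departures from wild type. Trimming an array adds a third, which in fission yeast Spt5 creates synergy absent at native length. Here seven repeats is the natural allele, so there are only two changes and ordinary analysis applies.

Let the singles silence fractions a and b. Assuming independence, a colony escapes both effects with probability (1 − a)(1 − b), so the silenced fraction is a + b − ab. If both disable the same step, expect about max(a, b). Keep the seven-repeat strains and compare the double, with its uncertainty, against those two values.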